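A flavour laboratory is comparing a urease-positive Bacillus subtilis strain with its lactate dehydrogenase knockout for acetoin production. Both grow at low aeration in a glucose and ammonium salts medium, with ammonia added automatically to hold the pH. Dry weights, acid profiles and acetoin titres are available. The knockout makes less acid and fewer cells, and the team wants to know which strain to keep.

Each acid equivalent draws about one ammonia, so less acid means less nitrogen delivered. Growth therefore reflects feeding as well as genotype. Before blaming redox balance, run both strains in replicate with and without 5 g/L filter-sterilised urea, which supplies nitrogen and CO2 independently of the pump. Urea can restore Δldh growth in Corynebacterium glutamicum, but the mechanism and its extension to Bacillus are unproven.

Titre equals biomass times product per biomass, so sparse growth can hide a good producer. Shortlist on titre divided by dry weight, check absolute titre, and decide in matched fed-batch cultures.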